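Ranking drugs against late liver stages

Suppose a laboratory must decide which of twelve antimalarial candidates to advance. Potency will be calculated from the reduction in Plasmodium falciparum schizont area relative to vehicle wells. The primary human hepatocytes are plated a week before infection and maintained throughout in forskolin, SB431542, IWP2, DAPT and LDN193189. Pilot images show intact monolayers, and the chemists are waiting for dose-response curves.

The telling detail is that the medium was designed for hepatocyte differentiation. It supports schizont number and size poorly, although three of its components help individually. Sparse, small control parasites leave little range for measuring inhibition, which blurs the ranking.

Before dosing, test additives one by one in serum-free Williams' E plus B27 and select by schizont area, starting with 0.5 µM IWP2. Because neither host condition nor component benefits predict a mixture's performance, require any blend to exceed both the base and its best component, with donor and sporozoite batch matched.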